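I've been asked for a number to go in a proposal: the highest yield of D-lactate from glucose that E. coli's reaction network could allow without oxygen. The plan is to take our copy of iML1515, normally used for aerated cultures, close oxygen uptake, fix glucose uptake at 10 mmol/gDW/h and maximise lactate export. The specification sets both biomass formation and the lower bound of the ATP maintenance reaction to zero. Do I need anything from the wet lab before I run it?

Switching an aerobic model to fermentation makes me think of the maintenance fit. In NCM3722 derivatives on glucose minimal medium, iML1515 needs around 70 mmol ATP/gDW/h for fast aerobic growth, but a nearly constant 20 or so anaerobically. Labs get differing results on that gap. If I were predicting a growing culture, I'd check our values against measured anaerobic glucose uptake and refit slope and intercept if they missed.

But does either parameter enter this calculation? The imposed demand is slope × growth rate + intercept. Growth is zero, so the slope contributes nothing, and the intercept has been set to zero too. Any pair of fitted values would give me the same answer, whatever lies behind the gap. New cultures would add nothing.

So I'll close oxygen, apply the specified bounds, maximise lactate export and divide that flux by 10 to get moles per mole of glucose. That goes into the proposal as the theoretical maximum, and I can run it today.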